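A negative PCR on cat faeces is easily mistaken for a parasite-free cat. Yet inhibitors can pass through automated DNA extraction and delay amplification enough to hide an infection. Adding control DNA to the extract exposes the problem.

Sheep nasal swabs can mislead in the same way. Even column-purified extracts can suppress a test for respiratory bacteria, possibly through excess background DNA, so that some turn positive only when diluted. Both preparations look clean while retaining something that silences the target.

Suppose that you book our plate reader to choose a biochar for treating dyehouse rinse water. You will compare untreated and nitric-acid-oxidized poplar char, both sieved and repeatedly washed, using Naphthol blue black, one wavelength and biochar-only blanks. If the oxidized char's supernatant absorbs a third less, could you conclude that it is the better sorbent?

This plan also trusts cleanup to make samples equivalent to standards, although anything that survives it can depress a reading. Your washes correspond to the DNA purification, leached char to the inhibitors, and overlooked dye to the missed infection. The error would probably flatter the oxidized char, and you could select a material that leaves the dye in the water.

We would not accept the ranking yet. Despite washing, nitric-oxidized biochar can shed material that appears to bind dissolved dye and displace its peak about 35 nm toward the red. Your blanks contain no dye, so they cannot correct this. Book a full scan of the leachate, test supernatant and dye-only control, and withhold percentages until the corrected peak's position and shape match the control. If the band moves, report the shift and leave that char unranked.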